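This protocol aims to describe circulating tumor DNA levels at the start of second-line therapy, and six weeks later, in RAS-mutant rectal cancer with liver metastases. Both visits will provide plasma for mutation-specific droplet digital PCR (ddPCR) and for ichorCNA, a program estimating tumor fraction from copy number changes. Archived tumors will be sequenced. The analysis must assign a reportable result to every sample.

Negative ddPCR results will not automatically count as low burden, since some plasma from RAS/BRAF-mutant colorectal liver disease tests negative yet scores beyond 5% by ichorCNA.

Because only some datasets show an ichorCNA plateau near 5%, we will determine our floor from low-burden patient samples and healthy samples independent of the reference panel. Values on any plateau will be reported as unquantifiable, and zero will not signify absence.

Negatives far above the floor plausibly contain tumor DNA. We will compare them with the archived tumor's copy number pattern, classifying matches as supported ddPCR misses and the rest as unresolved.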